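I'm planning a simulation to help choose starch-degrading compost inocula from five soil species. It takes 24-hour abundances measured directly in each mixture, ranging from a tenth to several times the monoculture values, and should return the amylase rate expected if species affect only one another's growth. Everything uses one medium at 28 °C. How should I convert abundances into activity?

Best answer: Predicting who outgrows whom is normally the weak point, but you're measuring that directly.

Your conversion must hold over a wide span of population sizes, though. A single coefficient can't do that when returns diminish, because each added producer raises the total by less than the last.

Amylase accumulation can flatten with cell density. Give each species a fixed activity per cell, and your simulation will then overrate mixtures where species expand and underrate those where they shrink. The mismatches with real cultures will look like interactions.

Give each species a function instead. Culture it alone to final densities covering your whole range, keeping initial starch and the 24-hour harvest constant. Fit V(n) = un/(K + n), where u is the maximum rate and K the density giving half of it, and test that against a line through the origin. Have the program add these functions at the mixture abundances. Also output the plain sum of monoculture rates as a benchmark. It may predict just as well, but the curves tell you how much is due to population change.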